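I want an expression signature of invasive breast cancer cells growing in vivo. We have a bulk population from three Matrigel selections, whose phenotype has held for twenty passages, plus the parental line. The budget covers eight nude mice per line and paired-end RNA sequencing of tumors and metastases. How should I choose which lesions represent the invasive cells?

You are defining a population before a long expansion and sampling it afterward. Expansion rewards whichever members reproduce best, so the original label may stop applying. Cultures of wrinkly, matrix-overproducing bacteria, for instance, quickly accumulate smooth variants, probably because making less matrix is cheaper, and counting everything as wrinkly inflates that type's attachment.

Your equivalents are parental-like cells carried through selection. If they dominate in mice, your signature will describe them, and real invasion genes could be missed.

Choose lesions by measured composition. A selected line can retain its phenotype for months even though parental-like cells within it produce almost all its tumors and metastases. Before injection, find a heritable marker by DNA-content cytometry and copy-number profiling, and quantify it in the inoculum. Split each lesion, freezing pieces for RNA and DNA. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20, filter through 50 µm mesh and stain with DAPI. Compare the selected fraction among human nuclei with the inoculum's, confirm ancestry by copy number, and build the signature only from lesions where selected cells predominate.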